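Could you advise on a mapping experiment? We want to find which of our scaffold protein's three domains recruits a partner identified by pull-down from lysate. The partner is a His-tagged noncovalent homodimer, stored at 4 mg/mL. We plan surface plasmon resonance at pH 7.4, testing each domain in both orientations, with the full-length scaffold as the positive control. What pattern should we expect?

Be prepared for every trace to be flat, including the control. Your partner may change assembly state between the two experiments, and a protein can bind only the surfaces that its target leaves accessible in that state.

Bacteriologists meet this when one substitution abolishes antibody staining of a protein that still reaches the cell surface. The antibody recognises it once it is unfolded on a blot, so an altered fold probably conceals the sites.

Your lysate may have offered free subunits, whereas the concentrated stock will be mostly dimer. If the scaffold recognises the face where subunits meet, exchanging the protein on the chip for the one in solution won't uncover it. You could then dismiss the correct domain, or the whole interaction. A homodimeric hit can indeed fail both ways yet bind as a monomer, apparently for this reason, although the evidence is limited to one protein pair.

Amine-couple the partner sparsely, with light activation, so that most dimers are held by one subunit, and record the immobilized response. If the intact tests are negative, pulse with 10 mM glycine for 30–60 seconds, starting at pH 3 and moving toward pH 2 only as needed. Back in running buffer, the immobilized response should settle at half. Then inject the scaffold and each domain again at 0.05–25 µM, with an unrelated protein to check for stickiness. Score a domain as negative only after you have confirmed that halving.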